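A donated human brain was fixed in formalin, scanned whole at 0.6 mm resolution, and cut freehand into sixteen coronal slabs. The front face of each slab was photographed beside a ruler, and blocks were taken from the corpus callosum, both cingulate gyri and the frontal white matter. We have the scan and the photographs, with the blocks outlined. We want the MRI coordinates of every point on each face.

The mapping follows from what happens between scanner and knife. The fissure opens or closes, and the hemispheres probably slide front to back. Call their movements M_left and M_right. If the knife exposes photograph point x at position K(x), its MRI position is M_left⁻¹(K(x)) on one side and M_right⁻¹(K(x)) on the other. Even a flat K therefore yields two surfaces with a step between them. One gently curved surface cannot follow that step, which lies beside the callosal and cingulate blocks.

Two movements require two registrations, so make a 3D MRI mask for each hemisphere.

Camera and scanner contrasts differ, so compare local structure. Downsample the grayscale photograph to 0.6 mm and compute modality independent neighborhood descriptors (MIND), which encode each pixel's similarity to its eight neighbors. Within each mask, minimize Σ‖MIND_photo(x) − MIND_resampledMRI(x)‖ with a bounded, gradient-free optimizer:

1. The pose is unknown, so search rigidly over about 20 mm of depth and 30° about each axis, refining the best candidates from coarse to fine.
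2. Tissue stretches, so fit a 3D affine transformation.
3. It stretches unevenly, so fit in-plane displacements at about 32 evenly spread control points, interpolated with Gaussian radial basis functions.
4. It also bends, so optimize all three displacement components together, letting depth changes replace false in-plane corrections. Allow about 7 mm through the plane, since a 3 mm bound can truncate real displacement.

The callosum is continuous, so join the results as T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). Letting w fall smoothly from one to zero across the midline is reasonable but untested. Choose a width that aligns the callosum without folding.

Overlay the photograph's gray-white boundary after every step and after blending, and check that the Jacobian shows local size changes of roughly 10%. The sliding is inferred and support for blending is visual, so measure accuracy with independent landmarks.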